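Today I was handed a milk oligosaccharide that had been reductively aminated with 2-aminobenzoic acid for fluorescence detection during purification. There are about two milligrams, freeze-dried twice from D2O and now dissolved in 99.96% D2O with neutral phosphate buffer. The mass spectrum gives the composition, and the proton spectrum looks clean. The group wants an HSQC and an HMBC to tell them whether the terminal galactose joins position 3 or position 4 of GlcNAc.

Does the tag give me any reason to change the buffer? It would if I needed linker restraints from both the aniline NH and the amide NH of a ring-opened GlcNAc. The aniline proton probably exchanges through protonation even in mild base, so for that job I would work in H2O and search as far as pH 10 or so.

This sample is in D2O, however, and the question concerns a glycosidic linkage. The NH positions are already deuterated, and no pH adjustment would make them visible. Every proton I need is bound to carbon and does not exchange under these conditions. Neutral buffer is fine.

I will assign the GlcNAc ring from the HSQC, adding COSY and TOCSY to trace the connections. Then I will look in the HMBC for a correlation from galactose H1 to either C3 or C4 of GlcNAc. The substituted carbon should also lie several ppm downfield of its usual position. The tube can go into the magnet as it is.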